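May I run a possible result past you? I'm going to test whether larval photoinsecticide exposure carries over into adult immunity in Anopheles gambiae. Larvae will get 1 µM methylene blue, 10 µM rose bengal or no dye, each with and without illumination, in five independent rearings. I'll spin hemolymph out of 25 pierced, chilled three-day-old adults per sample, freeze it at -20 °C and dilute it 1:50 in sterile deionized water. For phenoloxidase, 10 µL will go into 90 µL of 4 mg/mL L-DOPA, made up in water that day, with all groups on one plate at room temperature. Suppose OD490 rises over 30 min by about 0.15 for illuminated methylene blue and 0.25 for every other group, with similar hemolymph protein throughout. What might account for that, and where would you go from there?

That looks like roughly 40% less phenoloxidase activity in adults that experienced photoactivated methylene blue as larvae, and similar protein argues against poorer hemolymph recovery. L-DOPA does darken on its own, so could that mislead us? In water at room temperature it oxidizes little in 30 minutes, and every well shares the same solution and plate. That background couldn't create the 0.10 gap, and subtracting it would only enlarge the percentage drop. Larval oxidative injury may have left fewer hemocytes, less prophenoloxidase or weaker activation, so I'd count hemocytes, compare chymotrypsin-activated activity and test melanization of injected beads. If it's consistent across your five rearings, the carryover reduction in phenoloxidase activity holds.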